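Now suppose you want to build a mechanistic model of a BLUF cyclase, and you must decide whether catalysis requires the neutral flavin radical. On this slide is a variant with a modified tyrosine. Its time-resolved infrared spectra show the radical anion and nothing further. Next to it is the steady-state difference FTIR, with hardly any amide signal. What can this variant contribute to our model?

It can contribute little until we measure turnover. Call it dead, and you may build your mechanism on an enzyme with roughly normal efficiency. One flash can hide a trickle of activation that steady light accumulates. And the FTIR? It cannot see molecules that were on beforehand. Those explanations remain tentative, so test your protein. Leave the lamp on and look for a small visible red shift. Then, regardless, measure ATP dependence under that lamp and in darkness, beside wild type. If it works, remember that an undetected radical may still form.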